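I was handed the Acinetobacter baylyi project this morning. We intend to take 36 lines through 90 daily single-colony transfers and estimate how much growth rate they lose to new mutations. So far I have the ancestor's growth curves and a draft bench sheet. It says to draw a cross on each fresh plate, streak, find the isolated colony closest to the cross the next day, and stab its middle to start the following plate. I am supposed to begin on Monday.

The words that stop me are "stab its middle." The cross randomizes which colony I use, yet I would still be drawing from the starved interior ninety times running. That can select for cells that tolerate stress and grow slowly, and I would blame their slowness on unselected mutations. Stabbing the margin would merely tilt the answer toward fast growth.

I will keep the cross and replace the stab. At 24 hours I will collect the complete colony, margin included, avoiding its neighbors. It goes into 1 mL of sterile phosphate-buffered saline, gets vortexed until fully dispersed, and is replated at once. Before Monday I need a dilution series to find what gives well-spaced colonies.

The same tubes will give me occasional viable counts. With N cells per colony, each passage represents roughly log₂N generations, which I will sum as the denominator for the decline.

I don't know how strong the regional effect is in Acinetobacter, since the evidence comes from E. coli. Some extra center-stabbed lines would let me check. Even the mixed lines won't be free of selection, because quicker mutants still gain during colony growth.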